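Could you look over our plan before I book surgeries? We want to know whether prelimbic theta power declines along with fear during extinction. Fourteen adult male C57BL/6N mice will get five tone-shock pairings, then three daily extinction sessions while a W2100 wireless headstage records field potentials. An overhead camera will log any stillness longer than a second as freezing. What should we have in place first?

First find out whether you can score freezing at all. Wearing the W2100, even adult males of this strain move laboriously and rest it on the floor or a wall, nose down or head tilted, presumably because it is too much to hold up. Resting then looks like freezing, and your software will count both. I doubt a human scorer would do better.

Implant three or four mice and leave them unconditioned. Film each from the side in your chamber for one whole session with the headstage and one without, counterbalancing the order. Compare time immobile and time with the head propped.

If the headstage increases either, try a lighter unit or a counterbalanced tether, then film again, since neither is sure to help.

Should the postures remain, report no freezing from the recorded mice. Compare their theta during tones with baseline, and get the extinction curve from a separate, device-free cohort on the same schedule. You would lose alignment to freezing bouts and could not assume equal learning in both groups.

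Book only the pilot surgeries now, and schedule the fourteen once the films have settled the design.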